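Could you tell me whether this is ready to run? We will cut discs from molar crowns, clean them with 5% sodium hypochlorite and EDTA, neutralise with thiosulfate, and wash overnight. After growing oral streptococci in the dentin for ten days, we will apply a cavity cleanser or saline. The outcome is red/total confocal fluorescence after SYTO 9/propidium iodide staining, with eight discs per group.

Most people would worry about leftover bleach killing the inoculum, but your neutralisation and long wash deal with that.

My concern is that the support goes through staining and measurement together with its cells. A material with plenty of surface can gather a probe by itself, and the detector adds that to the real signal. In receptor binding assays, for example, the growth factor FGF1 can cling to empty agarose capture beads, for reasons nobody has established, so a defective receptor appears to work.

Your discs could behave like those beads, with retained red dye passing for dead streptococci. Both groups would look deader than they are, and a feeble cleanser might earn a respectable kill percentage.

In roots, hypochlorite can cause bacteria-free dentin to stain red, especially when EDTA adds to the erosion. The signal weakens with depth, much as killing would, and probably comes from dye held in damaged matrix. Neither thiosulfate nor washing undoes that damage. I would suspect the same of crown dentin, although it needs checking.

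So remove hypochlorite from the cleaning step before you start. Cut under saline, use sonically activated 17% EDTA just long enough to open the tubules, and finish with ultrapure water. Take uninfected discs through both treatments and image them at the same settings and depths. Your scoring should find almost no killing in them. Any hypochlorite positive control needs its own uninfected discs, because its red/total may read too high.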